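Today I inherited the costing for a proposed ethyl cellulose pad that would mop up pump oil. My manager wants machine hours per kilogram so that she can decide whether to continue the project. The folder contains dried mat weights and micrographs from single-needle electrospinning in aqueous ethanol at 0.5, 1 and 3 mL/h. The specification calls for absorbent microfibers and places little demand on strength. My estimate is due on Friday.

These slow runs could inflate my estimate about a hundredfold. Past an unstable stretch starting around 10 mL/h, this system can spin steadily again at 100–150 mL/h, its cone hidden in the needle, making more uniform, porous fibers without beads. Before costing, I will test 10, 30, 60, 100 and 150 mL/h in a hood with a grounded collector, persisting through bad runs. The window has narrow support, so I need repeats and micrographs. Hours per kilogram will be 1,000 divided by dry grams per hour at the fastest sound setting.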